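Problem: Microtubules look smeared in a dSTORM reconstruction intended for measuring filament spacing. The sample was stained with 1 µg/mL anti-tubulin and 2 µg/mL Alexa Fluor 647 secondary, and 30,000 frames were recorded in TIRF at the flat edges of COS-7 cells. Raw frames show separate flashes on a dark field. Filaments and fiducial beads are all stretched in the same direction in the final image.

Remedy: Correct the drift. Excess secondary spoils reconstructions when deep illumination and crowded emitters create haze and overlap, as in intact plant roots. Dilution toward 0.04-0.1 µg/mL can help there, although reports are inconsistent and it needs testing locally. These thin cells in TIRF already give isolated flashes with little background, so keep the usual staining.

Track the beads, subtract their average displacement from each frame's localizations, and render again. Confirm that the beads collapse to compact spots before measuring spacing.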